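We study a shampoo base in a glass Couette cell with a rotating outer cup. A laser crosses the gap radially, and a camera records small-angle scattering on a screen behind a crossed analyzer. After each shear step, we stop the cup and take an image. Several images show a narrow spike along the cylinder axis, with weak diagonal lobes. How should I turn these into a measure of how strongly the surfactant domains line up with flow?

Most people would subtract one image of the empty cell and take the remaining spike as alignment. However, the glass or optics can produce such a spike even between crossed polarizers, and your cup may stop with a different patch in the beam each time. A single subtraction can therefore leave a false spike or remove real signal. The evidence for this is qualitative and comes from a plate instrument, so test your own cell as follows.

1. Image the sample-free cell at several cup angles around a full turn, and preferably several inner-cylinder angles. Match the beam position, polarizers, exposure, and gain to your measurements.
2. If spikes appear, clean the glass and optics or find a clear stopping position, then measure again.
3. Cover any remaining artifacts with sectors whose widths come from the blanks. Use the same sectors for every shear step, and omit those pixels from averages instead of setting them to zero.
4. Convert distance r from the beam center using θ = arctan(r/L) and q = (4π/λ)sin(θ/2), where L is the sample-to-screen distance and λ is the laser wavelength. Plot intensity against azimuth in one fixed q band that clears the beam stop and resolves the lobes.
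5. Give lobe angles only when every peak can be found reproducibly. Opposite peaks should sit about 180° apart and stay put when you alter the mask slightly. List obscured peaks as unresolved.
6. State the control, confirmed artifacts, and masked sectors in the caption. For images without a matching control, say that the spike's origin is undetermined.

Leave the spike unmasked if it is missing from every blank, returns after cleaning and refilling, and responds consistently to shear. It then reasonably indicates micron-scale structure, although alignment of the micelles themselves needs birefringence or X-ray evidence.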